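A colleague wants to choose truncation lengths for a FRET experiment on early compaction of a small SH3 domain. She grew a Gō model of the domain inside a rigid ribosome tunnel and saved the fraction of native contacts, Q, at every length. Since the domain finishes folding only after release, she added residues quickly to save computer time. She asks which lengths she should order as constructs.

First rerun with ten times longer between additions, and compare mean Q at each length, using 30 to 50 independent trajectories for uncertainties. Keep slowing until the profiles agree, then choose constructs from the converged curve.

Folding after release does not make fast growth safe. The chain must also diffuse outward, and residues that arrive too soon appear to crowd together, inflating Q. She could order constructs to chase compaction that her schedule created. Evidence for this explanation is limited, but she can pause growth and see whether any extra contacts fade.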